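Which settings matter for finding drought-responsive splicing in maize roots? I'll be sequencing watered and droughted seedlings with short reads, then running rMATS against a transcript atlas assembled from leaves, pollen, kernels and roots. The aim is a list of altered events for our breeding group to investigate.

rMATS draws candidate events from annotated isoforms whether your roots express them or not. Your atlas could therefore add both real hits and absent structures, the latter conceivably scoring on reads from expressed isoforms. Lowering the P cutoff won't eliminate them. Repeat the analysis on the same alignments with only isoforms expressed under either watering regime. Match by coordinates, and check split reads at all defining junctions for about 20 significant atlas-only calls. If such calls are uncommon or well supported, send the breeders the atlas list. Otherwise, switch to EventPointer BAM, which makes fewer false calls with surplus isoforms.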